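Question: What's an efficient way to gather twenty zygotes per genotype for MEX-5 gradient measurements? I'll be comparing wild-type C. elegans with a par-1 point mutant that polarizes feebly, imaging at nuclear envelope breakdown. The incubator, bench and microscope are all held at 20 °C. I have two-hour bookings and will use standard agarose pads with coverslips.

Best answer: Temperature shifts are the usual suspect with point mutants, but you're at 20 °C throughout.

The real choice is where your specimens spend their formative minutes. Holding conditions that make no difference to a robust specimen can throw a marginal one off course, perhaps because it can't correct small errors, so matching the conditions doesn't protect you.

It would be tempting to load young eggs and image each as it comes of age. But they would then establish polarity while compressed, which can make results variable in at least one weak par-1 mutant. If yours is similar, you could blur the very difference you want.

Let them polarize in the uterus, and save time by having pads and microscope ready before each dissection. Mount at once and stage immediately in transmitted light. Count an embryo toward your twenty only if maternal pronuclear migration was under way or finished when the coverslip went on. Simply having two pronuclei won't do. Hold wild type to the same standard, and bring plenty of adults so that you can abandon slides with only younger eggs.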